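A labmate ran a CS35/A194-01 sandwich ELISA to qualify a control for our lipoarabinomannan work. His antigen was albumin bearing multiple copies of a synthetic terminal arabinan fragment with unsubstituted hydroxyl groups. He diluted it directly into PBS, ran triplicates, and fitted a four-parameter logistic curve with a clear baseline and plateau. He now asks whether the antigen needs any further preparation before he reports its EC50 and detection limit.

His preparation is appropriate as it stands. Extra treatment becomes worthwhile when this antibody pair is used on native LAM purified from cultures. That material bears succinate and other esters that probably conceal terminal epitopes, and mild alkali can lower the concentration needed for saturation by nearly an order of magnitude.

Here the arabinan is synthetic and its hydroxyls are unsubstituted. There are no masking esters to remove, and there is no lipid anchor to drive aggregation. Sodium hydroxide would expose no new termini and could damage the albumin carrier.

He should report the fitted EC50 with its confidence interval, after checking the residuals and replicate agreement. For the detection limit, he should take the mean of replicate blanks, add three standard deviations, and convert that absorbance to concentration through the curve. Repeating the dilution series on another day will show how reproducible the control is. The report should state that these values describe the conjugate, since binding to a synthetic glycan does not establish sensitivity for native LAM.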